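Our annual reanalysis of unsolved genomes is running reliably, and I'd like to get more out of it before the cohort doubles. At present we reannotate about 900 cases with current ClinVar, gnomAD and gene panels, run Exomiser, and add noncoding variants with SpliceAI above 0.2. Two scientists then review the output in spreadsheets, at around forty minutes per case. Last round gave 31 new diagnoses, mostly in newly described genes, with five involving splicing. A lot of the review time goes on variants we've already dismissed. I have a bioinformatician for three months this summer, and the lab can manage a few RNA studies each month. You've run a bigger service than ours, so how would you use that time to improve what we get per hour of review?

I'd spend the summer making review incremental, so scientists only see what has changed.

- Use six weeks to replace the spreadsheets with a database of decisions and reasons, importing old dismissals. Resurface variants only for new gene evidence, ClinVar upgrades, second hits or updated phenotypes.
- Spend three weeks automating monthly PanelApp and ClinVar triggers, since new genes drive your yield.
- Give two weeks to splicing. Keep 0.2 for phenotype-matched genes and second alleles, use 0.5 elsewhere, and reserve RNA studies for expressed genes where results could change classification. SpliceAI can miss branchpoint variants entirely, so in matched genes also flag BPHunter scores of at least 3 and new AGs between branchpoint and acceptor, tracking whether they repay the review time.
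- Use the last fortnight to confirm that all 31 diagnoses still surface, time the reviews and document everything.

Then have one scientist triage, with the second checking only shortlisted variants and a sample of dismissals.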